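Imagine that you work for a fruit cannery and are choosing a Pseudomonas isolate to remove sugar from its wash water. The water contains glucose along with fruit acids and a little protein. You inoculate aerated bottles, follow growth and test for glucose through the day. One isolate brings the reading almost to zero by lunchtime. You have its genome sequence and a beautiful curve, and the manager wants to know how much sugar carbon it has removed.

It may have removed hardly any. These bacteria can oxidize glucose to gluconate, which your test cannot see, and all six carbons stay in the water.

You might object that the genome lists no glucose dehydrogenase. But annotations miss activities. Burkholderia without that entry can park something like 30 to 90 percent of their glucose as gluconate, varying with colony type, and return to it later. We have too little evidence to apply those figures to cannery water, so you measure.

Take uninoculated water and filtered samples through stationary phase, most frequently as glucose runs out. Assay glucose and gluconate, and check for 2-ketogluconate. Now add them up. Six times the decrease in that total is the sugar carbon consumed. If eight millimolar glucose becomes six millimolar gluconate, the glucose is entirely gone, yet you have removed twelve millimoles of carbon per liter, only a quarter of what it held.

Plot the total beside growth, compare replicates, and check the biomass against all the carbon removed, fruit acids included. Then answer the manager.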